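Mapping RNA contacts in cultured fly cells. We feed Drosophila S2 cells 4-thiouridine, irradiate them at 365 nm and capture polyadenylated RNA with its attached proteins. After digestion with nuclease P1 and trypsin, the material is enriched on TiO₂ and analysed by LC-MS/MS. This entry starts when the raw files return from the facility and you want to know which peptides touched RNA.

1. Enter two adducts first: +385.9916 Da (4-thio-UMP − H₂S + HPO₃) and +306.0253 Da (4-thio-UMP − H₂S). P1 leaves 5′-monophosphates, which suggests only the lighter form, yet the diphosphate can be the commonest. Leaving it out loses those peptides without warning, even if you include dinucleotides.

2. Pilot a longer list with dinucleotides and retained H₂S (+33.9877 Da). Keep only additions that match convincingly, because surplus options invite false matches.

3. Make the adducts cleavable, since fragments may keep everything, lose phosphate, retain just the base (+94.0167 Da) or carry nothing. Use the remnant set giving the most matches at 1% false discovery rate.

4. Permit any residue and at least two missed cleavages, because crosslinks obstruct trypsin.

5. Omit protein phosphorylation, but inspect fragments for unphosphorylated serine, threonine and tyrosine. A phosphopeptide bearing the lighter adduct mimics the heavier one exactly.

6. Treat a parallel sample with lambda phosphatase. If ordinary phosphopeptides decline while diphosphate matches persist, the extra phosphate is probably on the nucleotide.

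7. Tally each adduct, because evidence for the diphosphate's dominance is limited to yeast.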